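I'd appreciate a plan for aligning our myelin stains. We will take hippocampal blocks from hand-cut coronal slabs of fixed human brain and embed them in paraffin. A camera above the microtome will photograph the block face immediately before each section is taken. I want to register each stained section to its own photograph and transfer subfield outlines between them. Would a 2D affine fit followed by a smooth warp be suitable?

Use the 2D affine fit and in-plane warp you propose. Each section and its photograph show the same tissue surface, so all the anatomy you need is already in the target image.

Depth becomes an issue when a photograph of a hand-cut slab is registered to MRI acquired before dissection. That face generally matches a curved surface in the volume, and the fit has to optimize through-plane and in-plane displacements together. Your blocks come from such slabs, but your image pairs have no depth difference to recover.

Start by removing the backgrounds and masking tears and folds. Bring both images to a common pixel size, and check that the section has not been mounted mirror-reversed. Fit the affine transformation to handle position, rotation and overall compression. Then add a smooth warp for local distortion from sectioning and mounting.

Overlay the tissue outlines and gray-white boundaries, and examine the Jacobian for implausible stretching, particularly where there are few features. When those look right, transfer your subfield outlines with the 2D transformation.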